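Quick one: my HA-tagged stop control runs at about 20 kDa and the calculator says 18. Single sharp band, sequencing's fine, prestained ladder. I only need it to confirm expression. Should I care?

No, that's fine. A 2 kDa difference is well within normal for SDS-PAGE. Prestained markers are only approximate, and small proteins often run a little off their calculated mass, especially with an acidic tag like HA. The calculation may also have left out the tag and linker, and each HA copy adds about 1.1 kDa.

With correct sequencing and a single sharp band, you've confirmed expression. If you haven't used this antibody in this strain before, include an untagged lane on your next gel. Otherwise, note that it runs at about 20 kDa and carry on.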